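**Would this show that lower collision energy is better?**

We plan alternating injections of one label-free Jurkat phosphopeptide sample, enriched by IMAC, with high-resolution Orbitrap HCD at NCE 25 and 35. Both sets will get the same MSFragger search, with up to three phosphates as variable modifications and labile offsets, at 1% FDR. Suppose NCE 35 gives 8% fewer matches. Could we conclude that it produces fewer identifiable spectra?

**Best answer**

The variable you are testing also changes how well your analysis fits the data. As conditions get harsher, a delicate group survives less often, and candidates that assume its survival stop contributing much. They probably still inflate the score needed for acceptance, so identical settings can handicap one side of a comparison.

Your intact-phosphate candidates cost essentially nothing at NCE 25, where hybrid and fully labile searches are about level. At NCE 35 most phosphate is shed, and they become a burden. The bias favours the lower energy, and you might reject the better method.

Searching only labile offsets at NCE 35 gives about 15% more label-free matches than hybrid, enough to reverse an 8% deficit. Search both sets again with no variable phosphate, using offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y to cover up to three phosphates. Include delta mass localization and a −18.01056 fragment remainder, hold the FDR at 1%, and compare the energies on those counts.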